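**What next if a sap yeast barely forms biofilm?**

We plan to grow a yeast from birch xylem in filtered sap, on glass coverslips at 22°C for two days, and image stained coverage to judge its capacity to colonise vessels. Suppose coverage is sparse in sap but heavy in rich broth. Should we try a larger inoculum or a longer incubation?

**Best answer**

Both options keep the cells on a material they never meet at home. When a foothold is what limits settlement, supplying more settlers may achieve little. Your coverslip replaces a vessel wall, so you could dismiss a capable coloniser.

Xylem bacteria can show this pattern in sap on bare glass, probably for want of a cellulose-rich wall. A carboxymethyl cellulose–dopamine coating can increase their coverage severalfold, though the evidence is thin. For a yeast this is only a suspicion, but I would test the surface first.

Cover the glass with conjugate at 20 mg/mL in water, plus 20 µL of 1 M NaOH per mL, overnight at 37°C. Rinse three times. Compare coated and bare coverslips in both media, with cell-free blanks and growth measurements. If the surface is limiting, coating should increase coverage in sap without a matching increase in growth.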